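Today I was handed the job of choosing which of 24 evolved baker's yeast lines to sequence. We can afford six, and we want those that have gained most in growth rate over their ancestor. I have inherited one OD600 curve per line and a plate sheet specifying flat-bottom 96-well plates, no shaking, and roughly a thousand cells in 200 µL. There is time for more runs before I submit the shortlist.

The natural move is to rank the existing slopes, trusting 3% founder sampling error. But so few settled cells grow as scattered microcolonies, and the reader sees only some, so I could be ranking colony placement. I need an unbroken lawn. I'll rerun log-phase cells at about 0.01 spectrophotometer OD600 in 200 µL, still unshaken. Because that density may not suit every reader, I'll first bracket it, with four wells per density, and take the lowest whose curves coincide and whose floors look evenly covered next day. Then I'll rank the lines.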